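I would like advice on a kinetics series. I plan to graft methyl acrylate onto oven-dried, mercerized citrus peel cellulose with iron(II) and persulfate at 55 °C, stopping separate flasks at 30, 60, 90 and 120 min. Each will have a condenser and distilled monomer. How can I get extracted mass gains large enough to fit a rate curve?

Most people would first purge with nitrogen or trim the iron. Attend to the fiber instead. Used straight from dry storage, it reaches only about 2% gain in two hours, whereas a day's stirring in water beforehand lets it exceed 80%. Once it is soaked, purging your setup gains nothing, and dropping iron to half of equimolar lowers the yield.

Give every flask the same history by slowly stirring 0.5 g in 100 mL of water for 24 h at room temperature. Then run each time point in its own soaking water, with equimolar iron and persulfate.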